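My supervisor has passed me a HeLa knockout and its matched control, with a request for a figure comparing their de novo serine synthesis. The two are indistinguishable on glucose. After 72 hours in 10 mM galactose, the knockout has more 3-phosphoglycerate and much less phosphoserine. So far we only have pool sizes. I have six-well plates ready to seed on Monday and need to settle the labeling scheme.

I will spike [U-¹³C₆]glucose straight into the 72-hour galactose cultures, with no medium change, and extract at 10 and 30 minutes. My instinct was to label something they already consume, but glutamine barely labels 3-phosphoglycerate and galactose enters glycolysis slowly. Glucose gets there quickly, and a block that took days to form can outlast so short a pulse. I will first confirm that 3-phosphoglycerate M+3 fractions are high and similar in both lines. Lower phosphoserine and serine labeling in the knockout would then show that it routes less of the new glucose into serine.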